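An unchanged total does not establish that its parts are unchanged. When dendritic cells are experimentally depleted from inflamed mouse lungs, an increase in inflammatory subsets can offset the loss of conventional ones. A broad count then suggests that the treatment did nothing.

Mere dilution can be enough. Rac1-deficient kidney cells have too much active RhoA, a controller of contraction, shortly before they divide. Cells at other stages dominate an ordinary extract, which can therefore appear normal.

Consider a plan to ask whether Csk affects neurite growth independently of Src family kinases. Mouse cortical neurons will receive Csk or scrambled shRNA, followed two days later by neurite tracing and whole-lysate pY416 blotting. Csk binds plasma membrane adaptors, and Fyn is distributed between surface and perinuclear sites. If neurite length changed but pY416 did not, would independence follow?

The blot, like the count and the extract, adds together populations that need not agree. Surface-associated kinase stands where the depleted subset or the premitotic cells stood. Internal kinase probably masks it by dilution, as in the kidney example. A kinase-dependent effect could thus be declared independent.

Because Csk depletion can activate membrane-proximal kinase with almost no lysate change, that pool must be examined first. Label intact cells with sulfo-NHS-biotin (0.5 mg/mL, 30 minutes, 4°C), quench, and extract in 1% Triton without SDS, so that kinases co-purify on streptavidin. Report pull-down pY416, input pY416 and their ratio against paired controls. A higher pull-down signal over steady input would support local activation.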